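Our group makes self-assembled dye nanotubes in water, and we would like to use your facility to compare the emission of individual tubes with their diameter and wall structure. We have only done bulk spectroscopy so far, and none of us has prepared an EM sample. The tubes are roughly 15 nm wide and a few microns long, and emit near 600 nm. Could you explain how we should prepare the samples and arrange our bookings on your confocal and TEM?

I would start with a trial session on each instrument before attempting to match individual tubes. The main risk is that drying can collapse dye nanotubes and change their emission, so we first need to know whether yours survive it.

Bring about 100 µL of fresh sample, protected from light, along with its solvent and bulk spectra. For the trial, place 3 µL on a glow discharged, carbon coated finder grid, whose lettered squares let you relocate tubes. Wait a minute, blot from the edge, and dry in the dark. Try neat, tenfold and hundredfold dilutions, made just before use because dilution can disassemble the tubes. Aim for a few isolated tubes per square. Ask us to help with handling and to negatively stain a duplicate for comparison.

Book about two hours on each instrument, and compare spectra from dried tubes with those in solution. Include tubes dried on glass, because carbon quenches fluorescence. If they are bright only on glass, switch to silicon nitride windows.

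If the spectra and shapes survive, book half a day on the confocal, followed by half a day on the TEM that day or the next. Confocal must come first because the electron beam destroys the emission. Use unstained, fully dry grids, since tubes move as water evaporates. At low laser power, collect spectra from 20 to 30 tubes, saving overview images with the grid letters. Then find those tubes by low dose TEM, remembering that the view may be mirrored and that flattening exaggerates diameter.

For wall structure, expect to need cryo-TEM, which preserves tubes in a thin layer of vitreous ice. A separate session on the same batch gives representative diameters and wall thicknesses. Matching those to each tube's emission requires fluorescence imaging of the frozen grid, which is also the fallback if drying fails, although spectra change on cooling. Check cryo availability with us before fixing dates.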